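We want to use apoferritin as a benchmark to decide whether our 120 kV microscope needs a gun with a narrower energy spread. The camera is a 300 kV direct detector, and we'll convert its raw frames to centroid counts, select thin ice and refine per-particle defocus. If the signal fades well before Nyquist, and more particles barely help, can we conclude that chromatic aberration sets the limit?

Best answer: Between your optics and your map is a step that reduces a patch of signal to its weighted centre. That finds the source of a symmetrical patch, but a faint extension on one side shifts the answer. Many such shifts in random directions erase fine detail, much as poor optics do.

Here the patches are electron events. At 120 kV, those covering five or more pixels carry weak charge, probably backscattered, that moves the centroid away from where the electron entered. Your benchmark would charge that loss to the gun, so it can't yet support the purchase.

Count the same frames again. Large events are located clearly better by their brightest pixel than by their centroid, and give better maps still if each of their N pixels receives 1/N of a count. Use that even split from five pixels upward, checking the cutoff on your detector, and leave smaller events as centroids. Plot the signal-to-noise ratio against the original's, with identical particles and alignments. Any gain is signal that counting was losing. Chromatic aberration may still limit you, but assess it after reprocessing the recounted frames from motion correction onward.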